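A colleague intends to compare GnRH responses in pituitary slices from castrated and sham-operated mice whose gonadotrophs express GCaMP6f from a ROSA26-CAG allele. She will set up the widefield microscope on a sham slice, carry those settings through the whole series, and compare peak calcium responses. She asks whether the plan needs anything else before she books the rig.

Before fixing the settings, run slices from two or three mice of each group through the highest GnRH dose. Use one configuration that is unsaturated at rest, compare event-free brightness after background subtraction, and inspect the peaks for clipping.

A sham slice may be a poor guide even with a constitutive promoter. With this reporter, arcuate kisspeptin neurons in adult mouse slices have severalfold higher resting fluorescence 5–19 days after gonadectomy, without an evident rise in indicator protein. The effect is unproven in gonadotrophs, but something similar could push castrated responses past the camera's limit and make them look too small.

If one configuration keeps castrated peaks on scale and sham cells well clear of noise, her plan stands. If none does, she should hold exposure and gain steady and tune the excitation per slice to give matching baselines, initially placing the 90th percentile of pixel intensity below about 30% of full scale. She should then record power and compare fading between groups. I recommend booking the first sessions for this pilot.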